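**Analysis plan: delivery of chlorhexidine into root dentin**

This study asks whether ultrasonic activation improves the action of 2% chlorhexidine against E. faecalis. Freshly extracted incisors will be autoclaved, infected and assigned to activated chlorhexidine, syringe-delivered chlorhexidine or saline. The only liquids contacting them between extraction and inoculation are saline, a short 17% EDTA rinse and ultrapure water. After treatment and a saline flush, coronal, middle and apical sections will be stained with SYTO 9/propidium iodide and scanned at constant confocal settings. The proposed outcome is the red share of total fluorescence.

The red share can overstate killing when sodium hypochlorite, particularly with EDTA, has damaged dentin so that the matrix itself stains. Neither preparation nor treatment here involves hypochlorite, so the standard outcome will be used without additional controls for that damage.

We will calculate red/(red + green) at matched depths and average the fields within each section. A mixed model will include treatment and root level, with a random intercept for tooth. Saline roots will provide the baseline. We will report the activated-minus-syringe difference with its 95% confidence interval, interpreting higher values as greater bacterial membrane damage.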